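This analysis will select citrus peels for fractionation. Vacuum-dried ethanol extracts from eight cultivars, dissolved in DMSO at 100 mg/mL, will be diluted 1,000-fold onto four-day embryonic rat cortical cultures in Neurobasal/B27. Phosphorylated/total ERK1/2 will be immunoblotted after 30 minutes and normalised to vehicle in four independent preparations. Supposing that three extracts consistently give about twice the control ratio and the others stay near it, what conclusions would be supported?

I'll start with what reaches the cells. A 1,000-fold dilution gives 100 µg/mL extract in 0.1% DMSO. Could the solvent be moving ERK phosphorylation? DMSO can affect neuronal signalling, but 0.1% for 30 minutes is a mild exposure, and the vehicle wells receive it too. To explain this pattern, it would have to double the signal with three extracts while leaving five alone, despite being at the same concentration throughout. Masking would require it to saturate or strongly suppress the pathway, which is hard to square with a consistent twofold response. I can set that aside, and vacuum drying followed by this dilution makes residual ethanol negligible as well.

Next I wonder whether crude peel could simply be stressing the cultures, since ERK also responds to injury. A shift in pH or osmolarity large enough to matter is unlikely from 100 µg/mL in buffered medium. A particular constituent could act through stress, and I'd check viability as fractionation proceeds. Even then, it would be real extract activity, so this limits what I can say about benefit without undermining the screen.

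I'd therefore conclude that those three extracts reproducibly raise relative ERK1/2 phosphorylation about twofold in these cortical cultures, at 100 µg/mL and 30 minutes, and that they are the right peels to take forward. The other five show no clear activity under these conditions, though they might at another dose or time. The result doesn't yet identify a compound or mechanism, show that the three share an active ingredient, or establish a neurotrophic effect. I'd fractionate the three and follow the activity with the same assay, running each parent extract alongside its fractions.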